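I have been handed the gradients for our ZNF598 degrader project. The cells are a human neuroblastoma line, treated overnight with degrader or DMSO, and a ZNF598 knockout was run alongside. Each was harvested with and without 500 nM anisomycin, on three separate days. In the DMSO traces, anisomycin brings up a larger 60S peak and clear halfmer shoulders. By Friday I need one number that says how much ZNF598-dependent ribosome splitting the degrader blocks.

Those shoulders tempt me, but anisomycin produces halfmers even without ZNF598, so scoring them would make a complete block look partial. I will report them separately. What ZNF598 loss suppresses is the shift from polysomes into both 60S and 80S, so I need all three, as fractions of total ribosomal absorbance. For each, I will take Δ as anisomycin minus unstressed, calculate 100 × (ΔDMSO − Δdegrader)/(ΔDMSO − Δknockout), and average those whose controls separate well beyond noise. This score is unvalidated for degraders, so I will check that the three agree.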